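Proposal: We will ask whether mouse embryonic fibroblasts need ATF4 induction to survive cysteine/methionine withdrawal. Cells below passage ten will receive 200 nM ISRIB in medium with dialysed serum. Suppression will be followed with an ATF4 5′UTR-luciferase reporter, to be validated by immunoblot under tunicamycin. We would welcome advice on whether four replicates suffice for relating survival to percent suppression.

Review: The replicate number depends on your suppression axis, which takes a calibration from one stress and applies it to a different one. Two measurements can agree in one setting and separate in the next, since each responds to influences that the other doesn't.

Your two are luciferase and ATF4, and the change is from ER stress to a shortage of amino acids. That shortage may restrict luciferase synthesis, or induce it too feebly to reveal a partial response. If so, suppression would be overestimated, and you could call ATF4 induction dispensable in cells that survive on what remains of it. More replicates would only tighten the error bars around that mistake.

In HEK293T cells deprived of these two amino acids, ISRIB at your dose abolishes reporter induction but removes only part of the induced ATF4, although it blocks both after tunicamycin. The evidence covers one line at one dose and the cause is open, so for fibroblasts this is a suspicion. Please test it with unstressed, starved and tunicamycin-treated cells, each with and without inhibitor, taking both readouts at the same hour. For each readout, divide the drop caused by ISRIB by the rise caused by stress, and report the two fractions separately. Distrust either if the rise is close to replicate noise. Then relate survival to the immunoblot value, and use its variability, along with that of survival, to choose the number of replicates.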